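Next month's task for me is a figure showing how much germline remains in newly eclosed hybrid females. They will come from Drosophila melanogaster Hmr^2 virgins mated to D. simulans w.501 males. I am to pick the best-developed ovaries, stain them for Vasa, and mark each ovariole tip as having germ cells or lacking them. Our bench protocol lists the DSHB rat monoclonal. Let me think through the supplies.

That antibody has to change. In these hybrids it leaves germ cells unstained from the germarium through stage 3, so I would mark occupied tips as empty. Older egg chambers would still light up and persuade me that all was well. Even good ovaries will have mostly empty germaria, which makes finding the occupied ones the whole point of my figure. I'll order an anti-Vasa that recognizes both species, confirm it on melanogaster and simulans germaria, and call a hybrid tip empty only after scoring it with that reagent.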